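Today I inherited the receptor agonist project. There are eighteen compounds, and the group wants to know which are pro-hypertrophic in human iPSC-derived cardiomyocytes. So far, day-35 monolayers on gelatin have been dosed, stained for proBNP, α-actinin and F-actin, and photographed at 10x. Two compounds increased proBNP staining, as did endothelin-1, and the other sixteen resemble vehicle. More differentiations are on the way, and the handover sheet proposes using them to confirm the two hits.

The sixteen need those cells just as much. A severalfold rise in natriuretic peptide transcripts can escape both proBNP staining and low-power morphology, and following up only the hits would never uncover it. Endothelin-1 is too strong to tell me whether I would see a moderate response. So qPCR will decide for all eighteen.

1. I'll establish nontoxic doses and check that our 96-well format yields enough RNA. Cells at least 30 days old will then get 24 hours of serum-free treatment.
2. Each run will carry vehicle, 100 nM endothelin-1 and, as a moderate control, 10 nM bryostatin-1.
3. I'll measure NPPA and NPPB, because a weak agonist may move only one. For each, ΔCq is its Cq minus the mean Cq of ACTB and 18S, and fold change is 2^−(ΔCq treated − ΔCq vehicle).
4. I'll average technical replicates and count each differentiation once, aiming for four or five.
5. Vehicle variability will set the hit threshold, with 1.5-fold as an unvalidated placeholder. A convincing rise above it in either gene is a hit. An inactive call needs both controls to respond and both genes' upper confidence limits to lie below it. Anything ambiguous gets repeated.
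6. For supporting images, I'll score perinuclear proBNP at 24 hours, with brefeldin A for the final three, and cytoskeletal intensity and area at 48 hours. Images can exclude compounds only if they reliably pick up bryostatin-1.

I mustn't reject a plate because the cells failed to grow. With endothelin-1, cell area can stay flat and detected fiber area can drop by about a fifth while staining brightens by about a third. The evidence for that pattern is narrow, so I'll pilot our own line and density. My report will describe transcript hits as hypertrophy-associated signaling, since enlargement would need its own demonstration.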